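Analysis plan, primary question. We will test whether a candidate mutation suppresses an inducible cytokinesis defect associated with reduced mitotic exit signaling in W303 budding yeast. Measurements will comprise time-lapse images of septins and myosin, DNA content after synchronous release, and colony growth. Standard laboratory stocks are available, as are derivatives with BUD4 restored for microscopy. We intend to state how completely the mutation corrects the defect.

A verdict pooled from restored-strain movies and standard-strain cytometry could claim complete rescue for cells that never divided. Using restored strains alone could understate rescue. Restoration itself can affect suppression: under DMA2 overexpression, hyperactive Tem1 permits septin clearance and growth with either allele, but division by cytometry only with the native truncation.

We will therefore combine both alleles with four genotypes: control, defect, suppressor and both together. A deletion will not replace the truncation, because deletion can itself allow clearance.

Four outcomes will remain separate:

- Collars will be classified as split, cleared or persistent.
- Myosin rings will be scored for constriction.
- Division will be judged by returning 1C versus accumulating 4C, sampling into the second cycle.
- Proliferation will be judged from spots, with uninduced controls.

All eight strains will undergo cytometry and spotting. Movies will cover the restored four and the truncated defect and suppressed strains. We will verify the defect and interpret outcomes within each background before comparing them. Allele dependence is unexplained and varies among suppressors, so we will not presume it.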